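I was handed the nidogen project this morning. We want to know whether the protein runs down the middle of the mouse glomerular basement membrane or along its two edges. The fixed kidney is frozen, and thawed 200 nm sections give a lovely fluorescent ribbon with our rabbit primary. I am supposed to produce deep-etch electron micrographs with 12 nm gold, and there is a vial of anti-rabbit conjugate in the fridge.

I should plan three layers: rabbit primary, unconjugated goat anti-rabbit IgG, then gold anti-goat IgG. The vial in the fridge could leave this membrane almost bare despite that ribbon, probably because bulky gold enters cross-linked matrix poorly. A plain antibody may reach buried primaries and give the gold more sites it can get to.

After refixing and quenching, I will block overnight at 4°C in 2% IgG-free BSA/PBS. Goat serum is out, since my gold would bind it. The primary gets another cold night. Then, at room temperature and washing between layers, I will try the bridge for two to three hours at my fluorescent secondary's concentration, followed by gold at 1:15 for two hours. Washing and 2% glutaraldehyde finish the labeling.

The extra antibody adds up to roughly 10–15 nm, which I can afford for center versus edges. Its benefit rests on qualitative evidence from one matrix protein, so I will compare particles per membrane length with a two-layer section and titrate against no-primary and no-bridge controls.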